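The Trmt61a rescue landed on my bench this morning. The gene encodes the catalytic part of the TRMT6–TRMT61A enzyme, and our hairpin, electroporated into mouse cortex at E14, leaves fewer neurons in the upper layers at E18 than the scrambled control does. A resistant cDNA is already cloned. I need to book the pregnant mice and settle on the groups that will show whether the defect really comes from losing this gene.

I should clone Trmt6 before booking anything. TRMT61A depends on it, and the neurons may have too little to spare, even though our hairpin doesn't target it. Adding TRMT61A by itself could then fail and make a real phenotype look off-target.

Besides scrambled, I'll run the hairpin with empty vector, resistant TRMT61A, TRMT6, and both cDNAs on matching promoters, comparing each rescue against knockdown and control. I don't know yet whether this enzyme needs both supplied, but recovery in the last group only would support that, and specificity too.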